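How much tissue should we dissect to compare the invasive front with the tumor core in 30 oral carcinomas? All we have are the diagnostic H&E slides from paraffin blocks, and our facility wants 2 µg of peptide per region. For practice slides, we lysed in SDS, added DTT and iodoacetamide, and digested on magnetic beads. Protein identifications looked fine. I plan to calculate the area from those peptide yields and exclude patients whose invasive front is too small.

Do not exclude anyone on those yields. Treating H&E lysate with DTT and iodoacetamide can forfeit as much as four fifths of the peptide, so your calculated area could be up to five times too large. Eosin is probably responsible. Good identifications offer no reassurance, because equal peptide injections conceal the shortfall.

Recalibrate with the SP3 protein clean-up ahead of both reagents, since washing afterward is no dependable rescue.

1. Extract and de-crosslink a measured area in 2% SDS, 300 mM Tris, pH 8, omitting DTT and iodoacetamide.
2. Mix the cleared lysate with 200 µg of beads and 2.5 volumes of acetonitrile for 10 minutes.
3. Draw off the supernatant on a magnet. Give two washes in 70% ethanol and one in acetonitrile.
4. Suspend the washed beads in 80 µL of 50 mM ammonium bicarbonate. Now apply 10 mM DTT (45 minutes, 50 °C), cool, and apply 20 mM iodoacetamide (45 minutes, 22 °C, dark).
5. Incubate with 1:50 trypsin overnight at 37 °C, then repeat the dose for four hours.
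6. Bring the digest to 1% formic acid, then 95% acetonitrile. After 10 minutes of binding, wash with acetonitrile and release the peptides in 2% DMSO.

Support for this order comes only from human brain, so establish the effect in carcinoma. Prepare matched stained and unstained sections from several expendable cases both ways, and assay peptides by fluorescence. For equal tissue amounts, stained yield divided by unstained yield should be near one when washing comes first. Also compare missed cleavages and check that profiles group by patient.

Then, at a fixed section thickness, calculate the required area in mm² as 2 µg divided by the new yield in µg per mm². Use a yield from the low end of your range, and only then decide which patients qualify.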